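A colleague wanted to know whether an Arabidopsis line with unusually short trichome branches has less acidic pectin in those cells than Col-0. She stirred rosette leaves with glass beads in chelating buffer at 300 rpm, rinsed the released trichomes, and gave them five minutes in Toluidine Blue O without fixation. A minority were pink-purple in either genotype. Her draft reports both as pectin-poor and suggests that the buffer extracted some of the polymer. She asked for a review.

The draft's conclusion is premature, because five minutes is too short for stirred trichomes. That time suits vortexed cells, probably because injury lets the dye in, although this is unproven. Gently released cells mostly stay clear or faint at first and are pink-purple after an hour. Her counts may therefore describe damage more than pectin, and dropping the pale cells would not remove that bias.

She should release both genotypes identically, mix 20 µL of rinsed suspension with 20 µL of 0.02% (w/v) aqueous dye, and leave the closed tube for 60 minutes in the dark at room temperature. A vortexed sample will confirm that the dye works. After mounting in water, she should score whole trichomes by brightfield as pink-purple, blue-green, mixed or faint/unstained, dividing each count by all cells examined.

The hour rests on qualitative evidence, so she can check at 5, 30, 60 and 120 minutes that both genotypes have levelled off. If many cells remain pale, she should stain longer before blaming the buffer or the mutation.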